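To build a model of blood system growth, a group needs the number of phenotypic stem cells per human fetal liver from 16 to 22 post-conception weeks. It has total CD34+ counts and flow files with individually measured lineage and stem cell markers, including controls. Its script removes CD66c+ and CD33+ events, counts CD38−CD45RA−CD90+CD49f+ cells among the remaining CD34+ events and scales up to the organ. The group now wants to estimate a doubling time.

Let S be the organ's phenotypic stem cell count and L the fraction removed by lineage gating. The script reports S(1 − L). Between two ages separated by Δt, it therefore gives

apparent growth rate = true rate + ln[(1 − L₂)/(1 − L₁)]/Δt.

Counts are right only if L is near zero, and the rate is right only if L is constant. Neither can be assumed, because CD66c, like CD33, is broadly expressed on fetal liver CD34+ cells at these ages.

Measure L before fitting. Remove both exclusions, set thresholds from fetal fluorescence-minus-one controls, and plot both markers within each donor's stem cell gate. The main peak may be positive. Count cells positive for either marker directly, since expression may be correlated, and divide by all cells in that gate.

Unless this loss is negligible, fit ln(S) against age using counts without those exclusions. Doubling time is ln(2) divided by the slope. The limited evidence supplies no standard correction factor, and these phenotypic counts do not establish engraftment.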